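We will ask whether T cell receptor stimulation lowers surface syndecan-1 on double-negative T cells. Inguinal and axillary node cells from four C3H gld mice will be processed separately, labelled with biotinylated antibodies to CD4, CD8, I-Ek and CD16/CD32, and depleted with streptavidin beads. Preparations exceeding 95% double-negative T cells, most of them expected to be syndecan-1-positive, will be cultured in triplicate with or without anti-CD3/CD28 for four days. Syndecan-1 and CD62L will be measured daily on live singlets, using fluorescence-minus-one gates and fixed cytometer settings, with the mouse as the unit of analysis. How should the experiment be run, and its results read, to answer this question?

Let's follow what touches these cells. Syndecan-1 has a protease-sensitive ectodomain, so collagenase preparations or trypsin could strip it. We avoid that by dissociating the nodes mechanically, harvesting by pipette and staining cold. The depletion antibodies and beads mostly leave with the unwanted cells, and washing removes any azide, so our cells start essentially untouched.

Next comes the culture itself. These cells survive poorly outside the mouse, and dying cells can shed syndecan-1. A viability dye and time-matched unstimulated wells cover most of this, while Annexin V will show whether stimulation simply adds early apoptotic cells.

Anti-CD3/CD28 also selects for whatever grows best. Double-negative gld cells proliferate poorly, so a few percent of conventional T cells dividing four or five times could become a large negative population by day four. They could hardly explain a substantial loss on day one, and restaining for TCRβ, CD4 and CD8 lets us exclude them. A division dye and counting beads help reveal outgrowth of double-negative cells that were negative from the start.

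So we run the experiment as planned with those additions and a day-zero sample. We average the triplicates, then compare percent positive and median fluorescence between conditions within each mouse. CD62L loss supports activation, although it is also shed with handling, so CD69 is useful confirmation. A fall below the unstimulated control in viable double-negative cells, especially before division, means stimulation lowers surface syndecan-1. An equal fall in both arms is a culture effect, and no difference despite activation argues against regulation.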